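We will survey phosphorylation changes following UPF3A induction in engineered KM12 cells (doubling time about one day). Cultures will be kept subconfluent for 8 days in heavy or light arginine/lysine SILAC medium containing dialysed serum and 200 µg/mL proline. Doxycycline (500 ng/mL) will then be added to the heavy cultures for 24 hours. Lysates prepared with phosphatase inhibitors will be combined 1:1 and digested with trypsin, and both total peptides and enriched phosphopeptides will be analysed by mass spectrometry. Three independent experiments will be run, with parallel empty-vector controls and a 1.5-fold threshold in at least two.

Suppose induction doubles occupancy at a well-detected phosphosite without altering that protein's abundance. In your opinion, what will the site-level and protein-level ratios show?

SILAC ratios track relative abundance provided that the heavy cultures are fully labelled and the label stays in the intended amino acids. Incomplete incorporation would put some induced material in the light channel and compress a real increase. Here, eight days allows about eight doublings, leaving roughly 0.4% of the original light protein by dilution alone, and less once turnover is counted. Dialysed serum keeps out competing light amino acids. Even with 1% residual light label, a true ratio of 2 would read about 1.94. Conversion of heavy arginine to proline could also drain the heavy signal, but 200 µg/mL proline should suppress this to a negligible level. Neither effect could plausibly pull a doubling below the 1.5-fold threshold.

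Because the lysates are combined before digestion and enrichment, both forms of each peptide share the subsequent losses, and the inhibitors preserve phosphorylation during lysis. With protein abundance constant, twice the occupancy means twice as much phosphopeptide. Its unmodified counterpart will fall by an amount that depends on starting occupancy, but the protein ratio rests on the other peptides as well and will barely move.

The site should therefore show a heavy-to-light ratio close to 2 (log2 about 1), and the protein a ratio close to 1 (log2 about 0). The protein-normalised site ratio will remain about 2 and should pass the threshold in at least two experiments, most likely all three.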